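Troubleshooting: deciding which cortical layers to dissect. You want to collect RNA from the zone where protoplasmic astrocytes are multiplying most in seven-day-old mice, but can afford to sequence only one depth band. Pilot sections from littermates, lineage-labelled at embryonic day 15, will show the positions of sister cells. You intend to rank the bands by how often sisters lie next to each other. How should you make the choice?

Likely snag: That ranking can send you to the wrong band. Adjacent sisters occur throughout the cortical thickness and still account for around a fifth of labelled astrocytes at three weeks, after proliferation has subsided. Recently divided pairs are concentrated in upper layers, a bias that adjacency counts obscure.

Fix: Stain the pilot sections for Ki67. Within each band, divide Ki67-positive labelled astrocytes by all labelled astrocytes. Keep adjacency as a separate record of cell arrangement. Expect an upper band to lead, and dissect the one with the highest Ki67 fraction.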